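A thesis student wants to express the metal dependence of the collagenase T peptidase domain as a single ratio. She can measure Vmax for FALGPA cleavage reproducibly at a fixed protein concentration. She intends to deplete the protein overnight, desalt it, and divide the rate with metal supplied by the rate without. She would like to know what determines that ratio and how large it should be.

The usual phenanthroline-then-zinc approach assumes reversibility, which fails here. Let a be the fraction still active and r the inactive fraction that added metals revive. Since Vmax tracks active enzyme, the ratio is (a + r)/a. Phenanthroline leaves a near one half and r near zero, even with zinc plus calcium, giving about one. EDTA leaves r large, provided both metals return, but a remains appreciable, giving roughly four. Therefore use 10 mM EDTA, desalt, and restore both. Laboratories' results vary, so measure the ratio with each chelator yourself.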